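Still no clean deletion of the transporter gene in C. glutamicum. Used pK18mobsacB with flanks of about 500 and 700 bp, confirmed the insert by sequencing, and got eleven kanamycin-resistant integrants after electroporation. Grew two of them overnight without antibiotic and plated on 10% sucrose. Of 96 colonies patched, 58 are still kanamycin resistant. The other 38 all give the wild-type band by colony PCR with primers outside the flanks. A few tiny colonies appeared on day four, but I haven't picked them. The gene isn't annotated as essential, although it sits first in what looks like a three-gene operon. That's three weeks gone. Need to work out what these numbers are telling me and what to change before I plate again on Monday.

Your best bet is those tiny colonies, because the deletion probably slows growth. With those flanks, a harmless deletion should make up very roughly half of the excisions, so 0 of 38 is not bad luck. The 58 resistant colonies escaped counterselection, probably through sacB inactivation, which is a separate problem.

1. Pick the tiny colonies now, patch with and without kanamycin, and run the outside PCR. Restreak any positives and confirm gene loss with internal primers.
2. Check all eleven integrants for sucrose sensitivity and crossover side by junction PCR. Take four strongly sensitive ones forward, ideally covering both sides. Integration through the shorter flank favours deletion on excision.
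3. Check the design for polarity on the two downstream genes. The deletion should be in frame and spare the promoter and next ribosome binding site, so keep roughly 30 to 60 bp at each end.
4. On Monday, plate several dilutions on fresh rich medium with 10% sucrose, incubate at 30 °C for five days, and screen the small colonies first. If you know the likely substrate, provide a nutrient that bypasses its uptake.

If you still get only wild type, repeat with the gene supplied on a plasmid. Success then suggests the transporter itself is needed, while needing the downstream genes instead points to polarity.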